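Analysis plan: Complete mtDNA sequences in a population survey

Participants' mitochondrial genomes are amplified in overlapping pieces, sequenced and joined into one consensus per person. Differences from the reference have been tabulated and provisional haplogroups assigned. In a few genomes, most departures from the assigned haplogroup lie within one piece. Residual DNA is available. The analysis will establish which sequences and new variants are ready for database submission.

Departures concentrated in one PCR product suggest mixed sample origins, because mtDNA is inherited without recombination. We will seek a second haplogroup explaining them and compare the switch points with product boundaries.

Ignoring private variants, we will sum conflicts against each haplogroup. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. A smaller sum of at least 3 triggers retesting, and 6 strongly suggests a mosaic. These cutoffs have limited validation, so we will compare them with our retest outcomes. Low scores cannot exclude exchanges.

Crucially, retesting will cover both parties to the disagreement, starting from residual DNA. We will resequence the whole atypical piece, overlaps included, and diagnostic positions in at least one majority piece. Reproducing the former alone would leave open that everything else belongs to another participant.

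Whichever side changes determines the repair, which is full replacement of the atypical piece or, if the majority changes, complete resequencing. Unchanged results fitting one haplogroup support private variants, whereas two enduring haplogroups require investigation of contamination or nuclear copies. Marker, overlap and donor checks will precede submission.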